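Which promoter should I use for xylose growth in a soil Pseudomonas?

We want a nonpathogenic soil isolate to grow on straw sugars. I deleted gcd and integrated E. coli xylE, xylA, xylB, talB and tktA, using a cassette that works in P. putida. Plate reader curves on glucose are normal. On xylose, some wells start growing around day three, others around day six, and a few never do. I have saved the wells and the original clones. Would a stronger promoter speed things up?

Test for a harmful or overactive component first. Late, scattered growth suggests that mutants are taking over, and they may be succeeding by turning something down. A stronger promoter would then push the wrong way.

Both transporters and enzymes can be responsible. In P. taiwanensis with a XylE-containing xylose module, E. coli araE impairs arabinose growth even in single copy under its own promoter, while araCBAD alone works well. Xylose growth in that species can also depend on a change in XylB, possibly one that lowers kinase activity, although that is unmeasured.

1. Confirm your background. Verify the gcd deletion and the cassette sequence, and list any uptake systems already present.
2. Prepare a minimal design. For you, that means comparing versions with and without xylE. If you add arabinose later, start with araC and araBAD and their native divergent promoter region.
3. Follow independent clones on xylose and glucose for up to a week. Record lag separately from rate, the slope of ln(OD) against time during exponential growth. Healthy glucose growth does not clear the cassette.
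4. Streak out late wells and retest single colonies on xylose. A single batch can be enough to select mutants that start promptly.
5. Sequence fast isolates from independent cultures, beginning with the cassette. Recurring stops or frameshifts in a gene argue for removing it. For missense changes, delete the gene as a test. If growth disappears, its function is still needed, so keep the altered version.
6. Recreate the change in the unevolved parent. This is the decisive step, since evolved isolates can carry other mutations. Move the module into your working strains only when both lag and rate match those isolates.

Experience varies among labs, so let these checks decide for your isolate. It may really need more transport. If the minimal design fails, try a graded series of weakly expressed transporter constructs.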